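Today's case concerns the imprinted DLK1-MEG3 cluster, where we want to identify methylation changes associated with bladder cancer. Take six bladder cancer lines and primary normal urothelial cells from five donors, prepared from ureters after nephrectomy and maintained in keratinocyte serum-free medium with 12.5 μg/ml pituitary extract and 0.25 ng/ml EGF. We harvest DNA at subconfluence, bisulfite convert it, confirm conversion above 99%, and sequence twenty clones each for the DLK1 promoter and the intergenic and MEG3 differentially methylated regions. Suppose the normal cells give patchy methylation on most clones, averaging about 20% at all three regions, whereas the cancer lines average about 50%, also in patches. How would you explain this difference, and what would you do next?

Let's draw what normal should look like. Each clone reports the protected cytosines on one DNA molecule. At the imprinted intergenic and MEG3 regions, the paternal copy is methylated and the maternal copy is not, so we expect about 50% overall, split between nearly full and nearly empty clones. Our normal cells give 20% in patches, so the reference itself lacks the normal pattern.

Could the assay do that? Failed conversion adds apparent methylation, and ours is below 1%. PCR or cloning bias could favour the unmethylated allele, but would give us many empty clones and a few full ones, without making most patchy.

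Culture is the stronger candidate. These normally quiescent cells have been driven to proliferate in serum-free medium, where methylation may be poorly maintained. That shared history explains five similar donors better than five natural imprinting defects. If cancer caused no net gain at all, an eroded reference would still give us 50% against 20%.

So the likeliest explanation is methylation loss in the cultured controls, and we should not call this cancer hypermethylation. The cancer lines look abnormal too, since their patchy 50% has lost the two-allele pattern, but that could also reflect culture. Next we should compare uncultured urothelium with successive passages from the same donors, expecting two clone classes initially and erosion afterwards. That also establishes the DLK1 promoter baseline, which need not be 50%. Then we compare uncultured tumours with fresh urothelium, using SNPs and 14q32 copy number to track the alleles.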